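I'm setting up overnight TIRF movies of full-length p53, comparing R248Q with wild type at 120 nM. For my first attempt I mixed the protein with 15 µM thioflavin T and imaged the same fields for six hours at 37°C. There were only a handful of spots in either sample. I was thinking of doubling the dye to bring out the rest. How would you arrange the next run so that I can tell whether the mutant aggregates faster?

I would cut the ThT to 1 µM. You already have 125 dye molecules per protein molecule, and dilute p53 can be inhibited by 10 µM, so the missing spots may never have formed. At 1 µM you can expect to see single aggregates with no significant effect on assembly.

The point where interference begins is not well defined, so check it in your buffer. Filter the stock, read its absorbance, and set up both proteins at 120 nM with 0, 0.5, 1, 5 and 10 µM. At the finish, give every droplet the same final ThT concentration so that they stain equally. Compare how many spots there are, how big they are and how bright. Use the least dye that gives a workable movie and matches the droplets grown without it. Don't try to rescale your first run, as there is no known correction.

For dim spots, average about fifty 50 ms frames and bandpass filter. Also extend your pilot to as much as 72 hours, because six may be too few to separate the variants at this dilution.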